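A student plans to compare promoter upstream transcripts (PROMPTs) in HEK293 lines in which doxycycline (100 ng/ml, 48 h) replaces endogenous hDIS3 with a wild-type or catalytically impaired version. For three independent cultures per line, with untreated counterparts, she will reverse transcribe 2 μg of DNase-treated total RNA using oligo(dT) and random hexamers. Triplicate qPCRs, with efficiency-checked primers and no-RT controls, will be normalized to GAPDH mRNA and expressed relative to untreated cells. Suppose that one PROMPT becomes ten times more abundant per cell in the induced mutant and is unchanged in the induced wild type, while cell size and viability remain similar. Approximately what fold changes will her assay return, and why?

The assay measures PROMPT abundance relative to GAPDH mRNA, then compares that ratio between induced and untreated cells. It matches the change per cell provided that GAPDH per cell is steady and the PROMPT is copied into cDNA with similar efficiency in both conditions.

One possible concern is that impairing an exosome nuclease changes the reference or the composition of total RNA. However, hDIS3 is mainly nuclear, whereas mature GAPDH mRNA is abundant, stable and cytoplasmic. With cell size and viability maintained, a large shift is unlikely, and even a 20% rise would only reduce tenfold to about eightfold. Accumulated exosome substrates should remain minor beside ribosomal RNA, and any difference in the number of cells represented by 2 μg cancels on normalization. The induced wild type also controls for general effects of this low doxycycline dose.

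A second concern is that stabilized PROMPTs may differ in their poly(A) tails. With oligo(dT) alone, this could change capture efficiency and distort the result. Here, random hexamers prime along the transcript regardless of its tail, so any remaining bias should be small against a tenfold increase.

The assay should therefore return roughly tenfold for the induced mutant and roughly onefold for the induced wild type, each relative to its untreated counterpart. At near-perfect amplification efficiency, the mutant PROMPT will cross the threshold about 3.3 cycles earlier while GAPDH stays essentially unchanged, giving a ΔΔCt near −3.3, compared with about zero for the wild type.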